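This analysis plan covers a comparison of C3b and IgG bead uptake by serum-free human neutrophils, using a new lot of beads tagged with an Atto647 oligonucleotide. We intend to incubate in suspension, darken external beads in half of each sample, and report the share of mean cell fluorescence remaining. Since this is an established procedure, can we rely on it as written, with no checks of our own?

Each cell's signal is the sum of background, internal beads and surface beads. The share remaining represents internalization only if the surface beads really go dark, so the method is appropriate but needs our own controls.

Every run will include free beads with and without quencher. Incomplete quenching would make external beads count as ingested, so we will resolve it before interpreting cells. We will also measure and match opsonin densities, since otherwise a difference could reflect the amount of coating.

We will shake ten beads per cell for 25 minutes at 37°C, ice and split the samples, and add buffer or complementary quencher oligonucleotide at 1 µM final. Fixation and cytometry will follow ten minutes on ice. The endpoint is the quenched mean divided by the buffer mean, both background-subtracted, paired within donor.

We expect a lower ratio for C3b, though a new bead preparation need not reproduce that gap. We will confirm bead locations in a subset by confocal microscopy and accept runs once the density and quenching checks pass.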